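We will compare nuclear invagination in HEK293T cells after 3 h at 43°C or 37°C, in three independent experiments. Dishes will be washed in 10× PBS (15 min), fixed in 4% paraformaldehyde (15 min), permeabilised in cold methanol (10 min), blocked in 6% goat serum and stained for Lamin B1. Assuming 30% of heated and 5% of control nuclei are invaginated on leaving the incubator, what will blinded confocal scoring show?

I need to follow the nuclei from the incubator to the moment their shape is fixed. The first thing they meet is 10× PBS for 15 minutes, while the cells are still alive. That is about 1.4 M sodium chloride, roughly ten times physiological osmolarity. Water will leave within seconds to a minute or so, the cells and nuclei will shrink, and the lamina will have to fold around a much smaller volume. Paraformaldehyde then arrives with no recovery period, preserving the distortion or adding uneven reswelling. This is easily large enough to swamp a difference of 25 percentage points, and some loosely attached HEK293T cells may lift as well.

I also wonder whether fixation and cold methanol could buckle heated nuclei preferentially. Methanol can cause shrinkage, but here it follows crosslinking, which largely stabilises the lamina. I would expect a small effect at most, far below that of the wash.

So I don't expect the scores to reproduce 30% versus 5%. As written, the protocol will most likely give many shrunken, wrinkled or invaginated nuclei in both groups, with controls far above 5% and the heat effect compressed or lost. I can't predict exact percentages, and blinded scorers would faithfully record the artefact. I would check whether 10× merely names the stock, then use a brief rinse in warm 1× PBS, or fix directly, immediately after the incubation. With that change, scores near 30% and 5% are reasonable to expect.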